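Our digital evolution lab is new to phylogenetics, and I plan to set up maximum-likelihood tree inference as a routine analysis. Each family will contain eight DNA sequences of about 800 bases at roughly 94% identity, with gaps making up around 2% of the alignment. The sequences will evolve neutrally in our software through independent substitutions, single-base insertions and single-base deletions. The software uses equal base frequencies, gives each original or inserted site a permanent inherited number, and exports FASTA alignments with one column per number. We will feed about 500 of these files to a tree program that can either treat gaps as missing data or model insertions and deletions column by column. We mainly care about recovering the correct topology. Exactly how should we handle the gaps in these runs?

Treating gaps as missing is the usual choice, so let's see whether the reasons for it apply to us.

One reason is that gaps often reflect an aligner's mistakes, and scoring them can reinforce its guide tree. Our columns come from permanent inherited site numbers, so we have the true alignment. Even independent insertions at the same position get separate columns.

Another is that one long insertion or deletion spans many columns, so a column-by-column model counts a single event repeatedly. Our events are independent and one base long, which disposes of that. Selection could also produce convergent losses, but our sequences evolve neutrally.

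Might there be too few gaps to matter? We have about 8 × 800 × 0.02 = 128 gap cells per family. A column holds at most seven, so that means at least 128 ÷ 7, or roughly 18, gapped columns, and probably more. A typical pair differs at about 800 × 0.06 = 48 sites, so substitutions will supply most of the signal, and events confined to one sequence won't group anything. Still, a short internal branch may carry few or no substitutions, and one shared insertion or deletion could resolve it. Treating gaps as missing throws that evidence away.

The remaining risk is that the program's model differs from our simulator, for instance by letting a deleted site reappear. At this low divergence, repeated events in a column should be rare, so I would expect little effect on topology.

We should therefore model insertions and deletions column by column in all 500 runs, using the alignments exactly as exported, without realigning or trimming. I expect the same tree for many families and a modest gain in accuracy overall, mainly on short branches. I am fairly sure of the direction of that gain, though less sure of its size.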